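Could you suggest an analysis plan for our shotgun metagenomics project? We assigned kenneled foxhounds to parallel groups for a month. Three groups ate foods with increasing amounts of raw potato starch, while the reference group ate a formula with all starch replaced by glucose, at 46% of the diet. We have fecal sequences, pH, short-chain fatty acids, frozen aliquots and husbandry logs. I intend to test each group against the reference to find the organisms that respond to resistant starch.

Open the husbandry logs before the sequences. That much glucose can give dogs diarrhea, probably osmotically. A sick reference group would put the same bacterial shifts into all your contrasts, and its high pH and low fatty acids would make potato starch look strongly prebiotic. Experience differs among labs, so verify this in your hounds.

1. Summarize stool score, fecal dry matter, intake and weight change for each group. You want scores of 3.5–4, where 1 is liquid and 5 is hard.
2. Assay resistant starch in the finished foods.
3. Run every pairwise contrast. If the potato groups resemble each other and all depart similarly from the reference, suspect the reference.
4. If those dogs had diarrhea, name it as the likely explanation and seek responders only among the tolerated diets. Expressing fatty acids per gram of dry matter will not repair the comparison.

Your list may shrink to very little, since even a fourfold spread at low resistant starch levels can leave the community nearly unchanged. That would not rule out benefits at higher doses.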